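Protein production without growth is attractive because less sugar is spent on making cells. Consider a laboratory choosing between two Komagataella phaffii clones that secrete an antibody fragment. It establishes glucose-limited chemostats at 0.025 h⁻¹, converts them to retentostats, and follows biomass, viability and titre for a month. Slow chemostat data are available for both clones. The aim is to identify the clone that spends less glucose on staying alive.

A fair comparison requires a deadline for the chemostat phase. The familiar minimum of five volume changes concerns replacement of medium and does not guarantee equal adaptation afterward. Stretching the phase from about seven volume changes to about eleven adds only five or so generations, yet can almost double maintenance while lowering viability and biomass yield. This could reverse the ranking of two clones.

Choose the conversion date, start each chemostat about twelve days earlier, and verify steady state before converting. Treat runs of different duration separately.

Next, fit each biomass curve with qS = μ/YXS + mS + qP/YPS, which divides glucose uptake among growth, maintenance and production. The Y terms are maximum yields, and rates refer to viable biomass, so retained dead cells must be accounted for. Compare the curve with the clone's chemostat-based prediction. Doubled maintenance roughly halves the plateau, although leaks and feed errors also cause shortfalls.

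This guidance rests on little evidence, and neither the mechanism nor the best duration is known. Replicating two or more durations shows what a particular clone tolerates.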